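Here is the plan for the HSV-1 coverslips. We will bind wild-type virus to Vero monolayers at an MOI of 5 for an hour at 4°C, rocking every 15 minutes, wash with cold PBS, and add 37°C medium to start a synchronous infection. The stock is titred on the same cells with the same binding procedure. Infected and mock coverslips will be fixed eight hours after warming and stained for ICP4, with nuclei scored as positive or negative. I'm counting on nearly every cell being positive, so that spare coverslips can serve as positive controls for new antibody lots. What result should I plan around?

At an MOI of 5, Poisson statistics leave about 0.7% of cells without an infectious unit, so the starting expectation is roughly 99% infection. For a large negative population to appear instead, either the effective dose would have to be much lower or infected nuclei would have to lack detectable ICP4.

The likeliest route to a low dose is incomplete binding in the cold, followed by loss of unbound virus in the wash. However, the stock was titred on the same cells with the same procedure, so that loss is already included in the titre. Differences in inoculum depth between vessels could shift delivery somewhat, but even a halved dose would infect about 92% of cells, and regular rocking limits patchiness.

Failure to express ICP4 is also unlikely to be widespread. Vero cells are highly permissive and do not produce type I interferon, and wild-type virus brings VP16 to drive immediate early transcription. Although ICP4 appears early, it persists at eight hours and accumulates in nuclear replication compartments. Some may be cytoplasmic by then, and brightness will vary between cells, but neither should upset a positive or negative nuclear score. Eight hours is also generally too early for substantial detachment. The viral Fc receptor can bind some antibodies, particularly rabbit IgG, but that staining is mainly cytoplasmic or at the surface and should be distinguishable from nuclear ICP4.

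The original expectation therefore holds with high confidence. Plan around roughly 95 to 99% positive nuclei, with a mixture of diffuse and compartmental staining, and negative mocks. Go ahead as written and use the spare coverslips as positive controls.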